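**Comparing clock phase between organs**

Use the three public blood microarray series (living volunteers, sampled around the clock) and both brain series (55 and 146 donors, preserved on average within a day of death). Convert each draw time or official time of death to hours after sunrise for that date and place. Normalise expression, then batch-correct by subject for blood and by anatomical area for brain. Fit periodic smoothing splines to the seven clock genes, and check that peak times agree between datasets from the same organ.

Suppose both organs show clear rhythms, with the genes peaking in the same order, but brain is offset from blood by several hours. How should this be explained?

First consider whether the brain's clock could have run on between death and preservation, since that interval is long enough to cover the offset. Advancing the clock requires continued transcription, translation and regulated protein turnover, all of which need ATP. Brain ATP collapses within minutes of circulation stopping, so the cycle cannot progress for hours. RNA then degrades slowly, mostly adding noise and reducing amplitude. Preservation delays also vary widely between donors, so a clock that kept running would smear the pooled rhythms. Clear rhythms against time of death, agreeing across two series, fit a clock that stopped at death.

The shared gene order indicates that the same feedback loop operates in both organs. Its timing can differ because each tissue responds in its own way to neural signals, cortisol, temperature and feeding.

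Report the offset, with its direction and confidence interval, as a tissue difference in circadian phase: blood and the sampled brain regions run the same core clock, set several hours apart.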